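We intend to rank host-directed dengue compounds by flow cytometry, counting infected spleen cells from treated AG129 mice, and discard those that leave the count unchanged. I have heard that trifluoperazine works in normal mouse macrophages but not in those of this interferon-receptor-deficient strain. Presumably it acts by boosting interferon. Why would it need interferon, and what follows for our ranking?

The loss of activity is real, but interferon dependence is only a hypothesis. AG129 and C57BL/6 mice differ in background as well as receptors, and separating these takes receptor blockade or matched knockouts.

Either way, an unchanged count may mean a useless compound or one inactive in this strain. To detect strain dependence, compare each compound with vehicle in viable, productively infected macrophages from both strains, measuring viral RNA and titer. Discard adequately dosed failures that work in AG129 cells. Leave those active only in wild-type cells unranked, and test them in primary human cells.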